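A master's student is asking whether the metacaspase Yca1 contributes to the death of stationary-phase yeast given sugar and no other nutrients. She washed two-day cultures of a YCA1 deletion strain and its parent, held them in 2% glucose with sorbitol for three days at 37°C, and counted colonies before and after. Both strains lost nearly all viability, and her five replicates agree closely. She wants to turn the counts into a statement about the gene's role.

Calling this death independent of Yca1 would treat a result at one glucose dose as true of all doses. The way the counts arise shows why that fails.

At glucose concentration g, survival is S(g) = final CFU / initial CFU. Define the parent's log kill as K(g) = −log10 S_parent(g), and protection as P(g) = log10[S_mutant(g) / S_parent(g)]. The mutant's log kill is then K(g) − P(g).

K typically stops rising near 10 mM, so K(10) is about equal to K(110), the kill at 2% glucose. That equality involves only the parent and says nothing about P. Protection can approach three logs at the start of the plateau and be undetectable at 110 mM. Further replicates only sharpen P(110), and a strong positive control may rescue at both doses, so neither reveals the loss.

She therefore needs to measure P where killing is full but glucose is least in excess.

1. Expose the parent to 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose, holding culture age, density, sorbitol, temperature and duration constant.
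2. Take the smallest concentration at which K levels off. Make sure colonies are still countable, since a detection limit also flattens a curve.
3. Run both strains at that concentration, at 110 mM and without glucose.
4. Estimate P at each dose and the difference P(low) − P(110), all with confidence intervals across independent cultures.
5. Verify that the low-dose supernatant still contains glucose, because exhaustion could imitate rescue.
6. Follow up any protection with reactive oxygen and propidium iodide staining at one hour.

Rescue confined to low glucose should be reported as dose-dependent. The mechanism of masking is unproven, and the approximate doses rest on one auxotrophic background, which is why she titrates her own. For now, her counts support only "no protection detected at 2% glucose."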